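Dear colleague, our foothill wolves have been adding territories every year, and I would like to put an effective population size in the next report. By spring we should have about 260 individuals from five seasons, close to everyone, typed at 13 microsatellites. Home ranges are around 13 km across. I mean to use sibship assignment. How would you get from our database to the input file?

Packmates leave their samples close together, so family oversampling is local, and your correction should be local too. Removing relatives over a broad area backfires: with coverage like yours, going from 10 to 25 km lowers a wolf sibship estimate by about 40%. Staying within roughly one home range brings it close to the demographic value. Calculate relatedness and distance for every pair, and flag first-degree relatives sampled within 13 km. Delete one animal at a time until no flagged pair is left, then export everyone else as your input file.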